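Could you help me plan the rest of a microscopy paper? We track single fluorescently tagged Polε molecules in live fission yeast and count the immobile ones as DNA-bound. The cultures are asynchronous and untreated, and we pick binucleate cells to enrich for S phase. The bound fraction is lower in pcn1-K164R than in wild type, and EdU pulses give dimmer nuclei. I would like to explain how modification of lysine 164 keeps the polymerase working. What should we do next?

First test whether modification is involved. A microscope has the same difficulty as a blot, because K164R both removes the attachment site and appears to impair PCNA itself. Bound Polε does not detectably drop on deleting the ubiquitin ligase Rad18 or the SUMO ligase Pli1, and overall synthesis is close to normal without Rad18. Your present images support only a replication-impaired, probably hypomorphic allele.

1. Cross your tag into rad18Δ, pli1Δ and rad18Δ K164R, and image them alongside your two strains. Not every laboratory finds the same pattern, so treat this as a real test.
2. Use a synchronised EdU series to separate when cells start replication from how quickly they proceed.
3. Credit ubiquitylation only where rad18Δ and K164R share a defect and combining them adds nothing. Report anything confined to K164R as an allele effect, and continue with rad18Δ.
4. Whole-nucleus brightness can miss regional delays, so add a synchronous BrdU time course. Define G as each dot-blot signal over the completed signal. Sequence the immunoprecipitates and divide depth-normalised counts by unreplicated input in roughly 300 bp bins. Multiply by G and divide by each bin's fully replicated value.
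5. Fit cumulative normal curves against G and compare at 0.25, 0.5 and 0.75. Late stretches between origins should trail in rad18Δ while early origins keep pace. Examine origin usage separately in hydroxyurea.
6. Image bound PCNA in late S phase, expecting less, and use labelled gap filling, expecting more gaps. Confirm loss of ubiquitylation in denaturing extracts, as native lysis loses the modification.

You may propose that ubiquitylation retains PCNA for Polδ to finish Okazaki fragments, but reduced Polδ binding in rad18Δ may be visible only under hydroxyurea, so this remains a model. Single ligase deletions also leave other or redundant modifications possible, and why the substitution weakens PCNA is unknown.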